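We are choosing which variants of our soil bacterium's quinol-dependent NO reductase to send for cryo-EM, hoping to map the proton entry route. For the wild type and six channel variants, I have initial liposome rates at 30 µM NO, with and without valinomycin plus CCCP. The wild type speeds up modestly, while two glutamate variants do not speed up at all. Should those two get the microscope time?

Remeasure the stimulation with a non-inhibitory protonophore alone before choosing. Valinomycin can inhibit these reductases directly, so your two variants may still move charge. For every protein, compare each ionophore and the mixture with solvent in detergent. If 10 µM CCCP has no effect there, use it on fresh liposomes. Run separate coupled and uncoupled traces to exhaustion, and calculate uncoupled rate divided by coupled rate at one NO concentration around 5–10 µM, since 30 µM can selectively suppress uncoupled turnover. Shortlist only differences that persist after controlling for batch quality.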